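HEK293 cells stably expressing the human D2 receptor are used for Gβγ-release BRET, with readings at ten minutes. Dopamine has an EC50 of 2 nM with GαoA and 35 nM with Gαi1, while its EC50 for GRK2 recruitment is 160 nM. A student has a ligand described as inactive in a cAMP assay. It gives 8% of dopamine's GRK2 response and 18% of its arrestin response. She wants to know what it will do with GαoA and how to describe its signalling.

**1. What curve should she predict, and how should she measure it?**

She should predict a plateau at 95–100% of dopamine's. The eightyfold gap between dopamine's GRK2 and GαoA potencies signals strong amplification, in which spare receptors allow very weak agonists to saturate the sensor. Raising the recruitment figures to an intermediate plateau could miss by 30 percentage points or more, and the negative cAMP result does not exclude a full curve. She should test up to about 10 µM without fixing the fitted maximum, expecting a smaller EC50 shift between assays than dopamine shows.

**2. Would a full curve mean that the ligand is as efficacious as dopamine?**

It would not. At unit slope, an efficacy τ produces a fractional plateau of τ/(1 + τ), so values of 20 and 200 both give at least 95%. She should rank efficacy through Gαi1 activation or arrestin recruitment, which are less amplified.

She should also run aripiprazole, a known weak agonist. If it equals dopamine at GαoA, those plateaus cannot rank efficacy. Evidence across laboratories is mixed, and fewer receptors, earlier readings or native tissue may bring back partial responses. She must therefore verify this control and dopamine's potency herself.

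**3. How can she decide whether the ligand is biased?**

She should collect all curves at one time point with controlled GRK2 levels, since binding kinetics and GRK2 abundance can distort the comparison. Next she fits each pathway globally:

Y = basal + (Em − basal)(τA)^n / [(τA)^n + (A + KA)^n]

A stands for concentration and KA for the functional dissociation constant. The system maximum Em and slope n are shared among agonists. Within each pathway she subtracts dopamine's transduction coefficient, log(τ/KA), from the ligand's. She claims bias only if these differences differ significantly between pathways, then checks the claim using Gαi1. Full GαoA activation with weak arrestin recruitment can be unbiased, and an undetectable response cannot supply a bias value.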